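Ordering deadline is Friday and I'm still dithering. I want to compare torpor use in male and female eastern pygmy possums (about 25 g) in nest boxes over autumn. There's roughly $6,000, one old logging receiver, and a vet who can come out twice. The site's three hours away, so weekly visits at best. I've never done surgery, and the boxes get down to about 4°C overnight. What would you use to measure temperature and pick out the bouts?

I'd put small temperature loggers in the nest boxes and detect torpor from nest temperature. They run unattended between weekly visits and need no surgery, and your cold nights give a strong contrast between a warm possum and a torpid one. You'll get bout frequency and approximate duration, though not reliable depth.

- Order about 30 high-capacity iButtons, such as the DS1922L, and a reader, budgeting roughly $3,500 to $4,000 pending a quote. At five-minute intervals and 0.5°C resolution, they hold about four weeks.
- Fix one in the floor of the nest cup under thin mesh, where the animal will lie on it, and another on the inside wall as a reference. Prioritise recently occupied boxes.
- Microchip the possums, using the vet's visits for that and for training. Record identity, sex, mass and pouch young weekly, aiming for at least eight of each sex.
- Spend the remainder on a few trail cameras and two or three temperature-sensitive skin transmitters. Run those with your receiver at a cluster of boxes to validate the nest traces, after checking it still logs on their frequencies.

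Score entry as a sustained fall to within about 2°C of the reference, and arousal as a sharp rise, then adjust those rules against the transmitters. The main trap is that an empty nest also goes cold. Cooling around dawn followed by daytime rewarming is convincing, but overnight or multiday bouts need camera evidence that the animal stayed in. Possums also swap and share boxes, so use only records you can assign to one animal, and exclude the day you handle it.

If depth or complete individual records are essential, use implanted loggers under about 1.2 g, with the vet implanting on one visit and removing on the other. You lose the data from any animal you can't recapture. I wouldn't rely on transmitters alone, since possums will move beyond one receiver's range.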